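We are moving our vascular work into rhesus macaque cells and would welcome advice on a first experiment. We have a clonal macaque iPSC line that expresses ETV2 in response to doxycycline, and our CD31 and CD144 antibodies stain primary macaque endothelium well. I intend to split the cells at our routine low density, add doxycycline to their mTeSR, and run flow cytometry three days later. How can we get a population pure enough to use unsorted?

Change the medium when you add doxycycline, and plate far more cells. In human pluripotent cells driven by ETV2 alone, mTeSR tends to leave about a fifth of the harvest without both markers, while dense cultures in plain DMEM/F12 can exceed 95% purity. Advanced DMEM/F12 is a worse choice than either. It contains insulin, which reduces purity, although insulin is not the whole explanation because mTeSR has it too.

Seed single cells on Matrigel in mTeSR with 10 µM Y-27632, at 1, 2 and 3 million per well of a six-well plate. After 24 hours, look for near confluence, rinse, and add plain DMEM/F12 containing 1 µg/mL doxycycline. Leave out serum, growth factors, ITS and standard B-27. Refresh daily, then harvest with Accutase at 72 hours and stain. Cell numbers will probably fall, so count viable cells as well.

This advice rests on very few human lines and may not transfer to macaque. Include your mTeSR condition at matching densities, and repeat the experiment three times independently before choosing.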